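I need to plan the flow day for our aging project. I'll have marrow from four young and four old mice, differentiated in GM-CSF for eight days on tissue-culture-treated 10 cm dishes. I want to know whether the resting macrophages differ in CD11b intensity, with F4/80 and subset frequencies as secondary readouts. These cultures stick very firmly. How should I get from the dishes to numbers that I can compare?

My instinct is to leave them in Accutase longer and finish in the incubator. That recovers live cells well, but 5 minutes at room temperature plus 10 at 37°C shifts CD11b somewhat relative to a cold, enzyme-free harvest. I could mistake that for phenotype. The warmer, longer incubation as a whole is responsible, so I'll copy both the time and the temperature of the protocol that works.

Untreated dishes would make lifting easier, but they change subset frequencies and make resting gene expression more inflammatory. I'll keep my plastic.

1. I'll seed parallel dishes from each mouse for two harvests, with replicates so that I can judge ordinary variation.
2. For the main harvest, I'll remove the medium, rinse with PBS, and add Accutase for 10 minutes entirely at room temperature. Staggering the dishes will keep the timing equal.
3. I'll gently scrape off the remaining cells and pool them with those already released. Stubborn dishes get no extra time or warmth.
4. The reference dishes get EDTA for 15 minutes on ice, followed by scraping. They will need heavy scraping, and I expect only about 70% of the cells to be alive.
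5. I'll record yield and viability for both, since room-temperature recovery may not match what the warm protocol gives.
6. I'll stain equal cell numbers with the same antibody mix and viability dye, and acquire them with identical settings.
7. Within matched live-cell gates, I'll compare every readout between harvests. CD11b should be comparable, which I'll be confirming for my own antibody clone. I expect moderate differences in F4/80 and some subset frequencies.

A gap beyond replicate variation will mean that the readout depends on the harvest, without telling me which value is right, and I'll label it accordingly. Once CD11b agrees with EDTA, I'll use the room-temperature samples for the young-versus-old comparison.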